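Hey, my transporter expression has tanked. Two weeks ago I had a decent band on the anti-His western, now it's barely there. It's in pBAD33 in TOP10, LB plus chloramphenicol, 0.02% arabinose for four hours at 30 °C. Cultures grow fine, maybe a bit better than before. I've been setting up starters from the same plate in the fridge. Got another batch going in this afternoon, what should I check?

My best bet is that the old plate is the problem. Even leaky transporter expression selects for cells that have stopped making it, and better growth with a fading band fits that. Retransform your original, verified plasmid into TOP10 today and plate on chloramphenicol with 0.2% glucose to repress the promoter. I'd postpone the big batch, or treat this afternoon's as a small test.

These are the causes I'd consider, in order:

1. Poor expressers have taken over. Miniprep the current culture and digest it beside the original DNA. A size change suggests an insertion or deletion, but a normal pattern won't exclude point mutations, so use whole-plasmid sequencing if you need to know. Don't retransform from this prep.
2. Induction is failing, which would also improve growth. Make fresh, filter-sterilised L-arabinose and check that no glucose has got into the medium. Split today's culture at an OD600 of about 0.5 into uninduced, old arabinose at 0.02%, and fresh at 0.02% and 0.2%. If fresh 0.02% restores the band, the stock was at fault.
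3. The blot or sample preparation has changed. Run an old positive sample or another His-tagged protein, and load equal cell equivalents. Warm samples at 37 °C for 15 to 30 minutes, since boiling often aggregates transporters.

The deciding test is to induce three fresh transformants beside a culture from the old plate. If only the fresh ones express, bin the plate and make glycerol stocks from uninduced cultures straight away. If you have no original DNA, streak your earliest frozen stock and screen several colonies.

From then on, use colonies only a few days old, keep 0.2% glucose in the starters, and spin the cells into glucose-free medium before diluting 1:100. Record the final OD each time, because losing the usual slowdown after induction is a useful early warning.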